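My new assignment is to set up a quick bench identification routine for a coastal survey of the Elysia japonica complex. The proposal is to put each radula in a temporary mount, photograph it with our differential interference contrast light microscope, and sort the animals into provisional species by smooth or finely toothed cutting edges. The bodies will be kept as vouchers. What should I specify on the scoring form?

The instrument is my first problem. Denticles this fine are difficult or impossible to see with light, so a smooth-looking edge on our microscope can only go down as unconfirmed. I need scanning electron microscopy, for which dried, gold-coated radulae at 15 kV will do.

Better resolution won't rescue a one-tooth sample, though. Elysia aowthai is in this complex, and it can have both edge types on one ribbon. The reason isn't known, and no position can be trusted to speak for the rest, even among the unused teeth.

So my form needs an overview image, positions counted from the active tooth, and separate scores for that tooth and the descending ones. Mixed radulae get a located picture of each state. Before anyone ticks "smooth", they must have viewed all the clean, intact edges exposed in both limbs and written down that coverage.

I'll drop the sorting by edges alone. We will group the vouchers using DNA, tooth tips, pericardium and dorsal sinuses alongside the SEM scores.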